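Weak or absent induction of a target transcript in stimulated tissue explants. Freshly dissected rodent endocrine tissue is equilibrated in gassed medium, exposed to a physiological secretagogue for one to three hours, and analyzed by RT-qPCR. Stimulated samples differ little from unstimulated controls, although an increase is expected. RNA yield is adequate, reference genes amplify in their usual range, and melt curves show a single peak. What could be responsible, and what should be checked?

With the RNA and PCR behaving well, the likeliest explanation is that the tissue is not responding or that the controls are already induced. Check these in order:

1. The baseline may be high. Handling stress, anesthesia and dissection activate many endocrine genes. Collect quickly at a fixed time of day, preincubate for one to two hours with a medium change, and pair treatments within each animal.
2. The timing may be wrong. Immediate early transcripts often peak within an hour, whereas stable enzyme or hormone mRNAs may need four to eight hours or longer. Intronic primers detect new transcription sooner, but require DNase treatment and no-RT controls.
3. The tissue may be hypoxic. Keep pieces under about 1 mm thick, agitate gently, and confirm 37°C and pH 7.4.
4. The stimulus may be inadequate. Use fresh secretagogue, add 0.1% BSA for peptides, and check that the medium contains calcium. For potassium-induced Cyp11b2 in mouse adrenals, use females, since male tissue may not respond to a small potassium rise.
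5. Responsive cells may be unevenly sampled. Enrich the relevant region, or check a cell-specific marker.

First, test your existing cDNA for Fos or Nr4a1 and assay any saved medium for hormone. A response in either points to timing or the target assay, so also confirm primer specificity against close paralogs. If neither responds, compare fresh tissue, vehicle, secretagogue and a positive control such as 10 µM forskolin at one, three and six hours.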